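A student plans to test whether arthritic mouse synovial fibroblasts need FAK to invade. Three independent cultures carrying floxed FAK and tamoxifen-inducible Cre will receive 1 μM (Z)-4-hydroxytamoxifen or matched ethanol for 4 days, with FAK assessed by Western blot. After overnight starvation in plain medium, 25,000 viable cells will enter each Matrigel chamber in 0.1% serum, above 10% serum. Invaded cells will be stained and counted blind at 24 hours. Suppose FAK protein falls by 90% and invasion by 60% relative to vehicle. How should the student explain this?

Inducible deletion works most cleanly in cells that tolerate both the inducer and active Cre, so it is worth asking whether these fibroblasts do. Hydroxytamoxifen is not inert: synovial fibroblasts can express oestrogen receptors, and ethanol does not control for that. However, 1 μM is a routine dose for primary mouse fibroblasts, below the several micromolar at which general toxicity usually appears. The drug is also absent during overnight starvation and the assay. Some will linger, but it would need to more than halve invasion to explain your result, which is unlikely.

Active Cre can damage DNA and slow division, and FAK loss can weaken survival without serum. Loading equal viable numbers and counting after only 24 hours leaves little room for growth differences, while death would have to be extensive and obvious in cells plated alongside.

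The student should conclude that FAK is needed for efficient invasion by these cells. The remaining 40% could reflect undeleted cells, residual FAK or FAK-independent invasion, and the assay does not separate adhesion, movement and matrix degradation. Treating Cre-positive cells without floxed FAK would be a useful confirmation, but I expect the interpretation to hold.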